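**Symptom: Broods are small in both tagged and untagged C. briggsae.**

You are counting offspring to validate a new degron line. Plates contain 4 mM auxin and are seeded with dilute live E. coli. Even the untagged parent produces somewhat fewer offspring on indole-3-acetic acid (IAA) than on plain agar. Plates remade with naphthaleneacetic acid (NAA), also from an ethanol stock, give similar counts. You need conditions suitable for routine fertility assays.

**Possible cause:** The mothers may be underfed. At this dose, both free acids delivered in ethanol tend to support poorer lawns than the potassium salt, K-NAA, delivered in water. Exchanging IAA for NAA therefore does not rule out a food shortage. The evidence is limited and qualitative, and it does not separate acid form from solvent, so check your own plates.

**Check:** Seed plain, ethanol-only, IAA, NAA and K-NAA plates identically, and compare the lawns before adding animals. Include K-NAA with matched ethanol to see what the solvent contributes.

**Remedy:** Dissolve K-NAA in water at 250 mM and add 4 mL per liter of agar cooled to about 50°C. This gives 1 mM. Go higher only if depletion is inadequate. Where lawns still differ, provide equal amounts of concentrated bacteria.

**Before adopting the recipe:** Count pilot broods on both K-NAA and IAA, including the untagged parent and each solvent control. These auxins can produce different phenotypes, and neither is reliably superior. Normal fertility on just one is weak evidence that the target is dispensable.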